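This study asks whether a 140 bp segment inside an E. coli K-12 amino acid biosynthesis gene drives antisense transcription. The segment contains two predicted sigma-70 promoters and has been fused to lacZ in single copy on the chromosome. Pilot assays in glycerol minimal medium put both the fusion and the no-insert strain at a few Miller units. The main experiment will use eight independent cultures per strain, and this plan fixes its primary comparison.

These readings sum promoter output and a background that insertion itself can lower, so an active segment could equal the no-insert strain at any sample size. Our baseline will therefore be the same segment with −11 A-to-T substitutions in both promoters, assayed in parallel.

We will estimate activity as the intact mean minus the double-mutant mean, with standard error √(SE_intact² + SE_mutant²). A reproducible reduction in the mutant will count as activity. No reduction will mean none detected from these elements in this medium. Should mutant construction fail, we will report the question as unresolved.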